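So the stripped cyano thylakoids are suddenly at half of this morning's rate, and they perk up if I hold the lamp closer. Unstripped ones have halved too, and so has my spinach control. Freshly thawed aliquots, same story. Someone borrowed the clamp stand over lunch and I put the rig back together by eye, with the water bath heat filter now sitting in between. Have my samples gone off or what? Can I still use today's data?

Your samples are almost certainly fine, and they're just getting less light. Three preparations falling equally, fresh aliquots matching them and recovery with a closer lamp all point to the rebuilt rig. Moving a small lamp from 10 to 14 cm is enough to halve the intensity, and the bath can add losses through reflection or by redirecting the beam.

Keep the heat filter, make sure its water and walls are clear, and centre the beam on the cuvette. If you have an earlier light meter reading, match it at the sample position. Otherwise, move the lamp in until the spinach gives this morning's rate, then confirm with one cyano sample. Check the cuvette temperature too, since a newly added filter may leave it cooler. Then tape the positions and note the distances.

This morning's data stand. The afternoon's are usable as a separate, lower-light set, provided the lamp stayed put between runs, so leave out the handheld ones. You can express each set relative to its own spinach control for a rough comparison, but don't simply double the afternoon rates, because the light response is nonlinear and can differ between preparations. Rerun anything that needs an absolute rate or a close comparison across lunch.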